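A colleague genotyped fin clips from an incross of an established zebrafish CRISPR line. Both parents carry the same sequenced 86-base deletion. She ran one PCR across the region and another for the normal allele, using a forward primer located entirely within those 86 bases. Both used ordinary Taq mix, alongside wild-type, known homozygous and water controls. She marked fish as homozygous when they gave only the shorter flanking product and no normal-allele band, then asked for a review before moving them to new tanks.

The forward primer's whole binding site is missing from the mutant chromosome. That makes her reading sound, because the mutant allele offers no nearly matching site for Taq to extend from.

A wild-type-specific reaction needs more care when an indel of a base or a few leaves most of the site intact. At 1.5 mM MgCl₂, such alleles can still amplify, making full mutants look like carriers. One then tests both annealing temperature and magnesium on known mutants. Hotter annealing sometimes suffices at 16–30 cycles, while a narrow range near 0.8–1.0 mM MgCl₂ can hold indels back for 40–45 cycles and still reveal roughly 1% wild type. Experience varies between labs, so those settings have to be checked locally.

Her cross segregates one defined deletion, and that tuning would add nothing. She should keep her usual mix, confirm that the controls behave, and score as planned. Fish with both flanking products are carriers, and those with no flanking product need repeating. Fish with only the short product and no internal band can go into the homozygote tank.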